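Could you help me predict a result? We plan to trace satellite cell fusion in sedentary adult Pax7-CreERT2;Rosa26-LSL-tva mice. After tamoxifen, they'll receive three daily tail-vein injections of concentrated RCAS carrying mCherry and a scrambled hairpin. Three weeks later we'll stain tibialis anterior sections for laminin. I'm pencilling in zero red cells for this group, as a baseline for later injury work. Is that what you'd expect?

Your zero assumes that a tool which works best in one condition does nothing outside it. Yet a low chance of success, offered many times to many targets, can add up to a countable number. RCAS prefers dividing cells and yours will mostly be resting, but you are offering them concentrated virus three times. You could therefore see real labeling and discard it as an artifact, or decide that the mice must have been hurt.

Repeated intravenous RCAS can transduce TVA-expressing satellite cells in uninjured muscle, in numbers sufficient even to score a knockdown. The explanation may be that avian retroviruses need mitosis less strictly than murine leukemia virus does. If it works for you, expect labeled single cells to be over 95% Pax7+ and under 5% MyoD+ at three weeks, with a small percentage of red fibers. Increases in MyoD and red fibers would point to cells leaving quiescence.

Not every lab gets this result, so first measure what fraction of all Pax7+ cells turns red in a few animals. Take your background from injected mice lacking TVA. Also examine some mice at 72 hours, when fibers should still be unlabeled, to support attributing later red fibers to fusion.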